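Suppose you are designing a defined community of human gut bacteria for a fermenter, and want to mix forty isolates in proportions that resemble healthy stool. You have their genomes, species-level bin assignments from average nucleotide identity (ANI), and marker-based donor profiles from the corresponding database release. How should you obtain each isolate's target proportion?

Let A(g) be genome g's ANI label, P(g) the label the profiler gives its reads, and T(b) the mean donor abundance under label b.

Reads from g contribute to T(P(g)). The obvious lookup, T(A(g)), therefore assumes A(g) = P(g). This usually holds, but whole bins can consistently violate it despite corresponding releases. You could then omit a common organism or dose it at another bin's level. Evidence is slim and the cause unsettled, but P can be measured regardless.

Simulate reads from random members of every bin and from all ANI cutoff failures. Three to five members at tenfold coverage is an unvalidated first choice. Profile each alone, using the donors' software version, database and settings. A unanimous answer sets P for the bin. Otherwise, check contamination and determine P for every member. Cutoff failures take their own P. Without P, abundance is unknown, and without either label, the genome is excluded.

It follows that label b's share is T(b)/ΣT, summing over distinct values of P. Isolates sharing a label must divide that share.

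This isn't proven to yield more faithful communities, but it identifies the rows your genomes feed. Set the proportions using P.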